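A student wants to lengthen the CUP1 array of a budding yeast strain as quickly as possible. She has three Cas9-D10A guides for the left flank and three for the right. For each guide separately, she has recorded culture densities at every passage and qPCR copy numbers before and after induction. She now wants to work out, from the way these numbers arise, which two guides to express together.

Pair a strong guide with a moderate or weak one, ranked at their actual positions. Nicks break replication forks, and out-of-register restart adds repeats, so rate = copies gained / generations. Independent nicks would give a + b, the summed solo rates. However, both affect one array, so write pair rate = S(a + b). Two strong nicks can push S below one, even to zero, while a nearly inactive partner can raise it well above one. The mechanism is unproven and evidence is limited, so measure several pairs and keep the fastest.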